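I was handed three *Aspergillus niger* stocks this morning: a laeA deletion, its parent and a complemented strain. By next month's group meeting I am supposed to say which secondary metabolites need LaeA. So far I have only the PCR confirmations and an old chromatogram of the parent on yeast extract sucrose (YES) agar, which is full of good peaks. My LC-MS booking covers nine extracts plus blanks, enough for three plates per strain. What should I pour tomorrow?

I should pour Czapek yeast autolysate (CYA) agar. That old chromatogram is tempting, but on YES the deletion would still make asperrubrol, atromentin and JBIR86. All three need LaeA on CYA, so I would overlook three dependent compounds to gain only slightly wider coverage.

For one liter I need 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g each of KCl and MgSO₄·7H₂O, 10 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar.

After seven days at 25 °C in darkness, I will extract three plugs per plate with ethyl acetate, dichloromethane and methanol, dry the extracts and redissolve them in methanol. I will look for peaks that fall or rise in the deletion and return to normal with complementation. I also need pH readings, since weaker acidification could shift metabolites indirectly.

My slide must say "on CYA," with anything missing from both parent and mutant marked untested. This medium effect is known from just one lineage, so I will check ours on YES if another booking opens.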